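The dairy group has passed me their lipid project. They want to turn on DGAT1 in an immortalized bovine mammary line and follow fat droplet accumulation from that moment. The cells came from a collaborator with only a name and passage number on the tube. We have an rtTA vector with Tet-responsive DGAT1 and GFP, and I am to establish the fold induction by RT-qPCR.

Most people would add doxycycline, set time zero to one and expect a 10- to 100-fold rise. That assumes nothing in the cells already activates the promoter. If they were immortalized with Tet-Off, as the human line HGrC1 was, resident tTA could drive DGAT1 before treatment, with rtTA taking over afterward. Tetracycline-free serum would leave that baseline high. I have no evidence yet about this bovine line, so I need to check.

1. I will get the derivation from the collaborator, including every introduced regulator and the promoters on the immortalizing genes. This matters most, because it could change my forecast by one or two orders of magnitude.

2. I will transfect parental cells with a Tet-responsive reporter carrying no rtTA. Bright signal suppressed by doxycycline indicates tTA. Any PCR for tTA must also use parental cells, since the closely related rtTA could give a false positive.

3. I will pilot the full vector with and without drug at 0, 24 and 48 hours. ΔCt is transgene Ct minus reference Ct, and fold induction is 2^(untreated ΔCt − treated ΔCt). I will keep baseline ΔCt and GFP images beside the ratios. A ratio near one suggests an already active promoter if transcript is abundant, and failed delivery or activation if it is scarce.

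4. I will count parental cells grown with and without doxycycline. If tTA drives their immortalizing genes, the drug could alter proliferation regardless of DGAT1.

5. I will choose the design. If tTA is active, timed droplet formation calls for cumate control, transient transfection or a tTA-free host. For sustained expression, we could instead compare several clones with identically selected GFP-only controls. If tTA is absent, the original plan stands.

I will label a sample uninduced only once its expression proves to be a small fraction of the induced level.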